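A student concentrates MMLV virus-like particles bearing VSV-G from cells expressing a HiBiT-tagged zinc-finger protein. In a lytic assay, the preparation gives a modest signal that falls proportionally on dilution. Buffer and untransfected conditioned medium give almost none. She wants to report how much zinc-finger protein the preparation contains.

**1. Has she detected the protein?**

She cannot tell yet. Tag-free particles can themselves give signal that dilutes proportionally, and her blanks lack particles.

**2. Which comparison does she need?**

She needs roughly three independent, identically processed batches carrying the untagged protein, assayed on the same plate, with all particle inputs measured by p30 ELISA.

**3. When may she report an amount?**

She subtracts buffer, scales the untagged readings to her sample's input within the linear range, and subtracts their mean. Only a remainder exceeding three of their standard deviations goes onto the standard curve. Anything smaller is undetected above particle background.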